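A faint CRY1 band can come from a perfectly good engineered clone. Cells given extra copies of this clock repressor may contain less of it overall, possibly through feedback, while repressing its targets more strongly. Keeping only clones with increased protein discards working ones before their activity is measured.

Any entry requirement that some true cases lack will remove them as a class.

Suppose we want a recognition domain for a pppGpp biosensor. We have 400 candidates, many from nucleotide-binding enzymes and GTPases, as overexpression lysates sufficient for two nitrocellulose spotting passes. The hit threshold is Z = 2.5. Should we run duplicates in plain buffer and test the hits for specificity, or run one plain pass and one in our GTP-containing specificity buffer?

A high plain-buffer score corresponds to the strong band, and specificity testing to the activity measurement that rejects never receive. Proteins that bind both nucleotides probably inflate background and spread, so a selective domain, exactly what a sensor needs, can fall short. Duplicates might rescue a borderline well, but leave that interference in place.

Take the second route, because competitor can help find candidates as well as sort them, although how many it adds is unknown. Run all 400 with and without 100 µM GTP, calculate Z separately by plate and condition, and advance anything above 2.5 in either. Prioritise domains that persist or appear with GTP, then test them purified against the millimolar GTP that a sensor would meet in cells.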